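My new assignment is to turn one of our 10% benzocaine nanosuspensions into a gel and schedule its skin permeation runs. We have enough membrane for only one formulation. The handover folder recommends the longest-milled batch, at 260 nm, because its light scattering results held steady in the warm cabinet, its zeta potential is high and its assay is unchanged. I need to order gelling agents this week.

The permeation work depends on the drug still being nanosized, and this folder cannot establish that. Assay counts crystals of every size, zeta potential concerns aggregation, and light scattering can overlook scattered needles. Long milling may have encouraged their growth, because tiny particles dissolve more readily and warmth speeds the transfer.

So my first booking is the microscope. I'll check every candidate, shaken and undiluted, at 200× and 500×, fresh and after ten sealed days at room temperature and 40 °C. Anything showing needles beyond 2 µm is out. I'll then repeat the check in the gel itself.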